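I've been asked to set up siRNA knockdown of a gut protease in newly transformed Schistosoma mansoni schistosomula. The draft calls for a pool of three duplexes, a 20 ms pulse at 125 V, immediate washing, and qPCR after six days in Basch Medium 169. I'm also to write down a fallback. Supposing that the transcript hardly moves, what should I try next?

Everything in this draft hangs on what gets in during one instant. Yet a forced-entry method can earn its name while the leftover material, absorbed over days, does the job. Take away the leftovers and the method weakens, however carefully it is performed.

Our wash would take away any siRNA that the worms might absorb later. I could waste weeks redesigning duplexes that were never at fault.

With long dsRNA, these larvae can be silenced mainly by soaking, probably because they swallow it almost from transformation. A pulse and wash manages 0–15% for gut transcripts and about half for tegument ones, while a soak manages roughly three quarters or more. Other labs' findings are mixed, though, and electroporation may matter more for siRNA. I have only a suspicion.

My fallback will be a delivery comparison with the same duplexes: soaking alone, pulsing then soaking, pulsing then washing, and pulsing before adding siRNA. Each gets an irrelevant-siRNA control. I'll titrate the siRNA separately, and include long dsRNA at 30 µg/ml for six days as a reference. If siRNA works only where it stays in the medium, I'll remove the wash.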